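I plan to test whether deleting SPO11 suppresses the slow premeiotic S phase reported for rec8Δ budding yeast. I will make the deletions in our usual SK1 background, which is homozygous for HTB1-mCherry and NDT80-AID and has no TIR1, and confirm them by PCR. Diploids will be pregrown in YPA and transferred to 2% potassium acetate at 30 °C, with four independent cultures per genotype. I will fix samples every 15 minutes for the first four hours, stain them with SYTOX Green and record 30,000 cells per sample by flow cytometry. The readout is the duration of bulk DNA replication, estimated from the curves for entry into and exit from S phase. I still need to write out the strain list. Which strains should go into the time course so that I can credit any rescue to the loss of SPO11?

A shorter S phase in rec8Δ spo11Δ than in rec8Δ would not by itself establish suppression. Losing Spo11 might speed replication whether or not Rec8 is present, and two independent, opposing effects could add up to something that looks normal. I therefore need spo11Δ alone, as well as a wild type to show that the rec8Δ delay appears in this background.

The two tags deserve a thought. Tagged H2B could alter chromatin assembly, but every strain will be homozygous for it, provided I use our tagged parent as the wild type. Its red fluorescence should contribute little to the SYTOX Green channel. NDT80-AID is also shared, there is no TIR1 to drive degradation, and Ndt80 acts after replication. That timing also makes the rec8Δ prophase arrest, which losing Spo11 should relieve, an unlikely source of false rescue in the replication curves. I see no need for untagged strains.

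Construction could introduce something that follows genotype. Spores from homozygous rec8Δ or spo11Δ diploids would be mostly dead or aneuploid, but neither gene is needed for vegetative growth, so deleting them in haploids and then mating avoids that problem. Markers matter more. If the SPO11 deletion restored a nutritional gene missing from the other strains, it could change growth in YPA and the response to starvation. Drug resistance cassettes avoid that.

Cultures may also enter meiosis at different times. Estimating duration from both entry and exit separates a late start from slow replication, and four independent cultures will show how much that estimate varies.

I am fairly confident that four diploids are enough: wild type, homozygous rec8Δ, homozygous spo11Δ and the homozygous double mutant, all in our HTB1-mCherry NDT80-AID background, made with drug markers and run together. I will credit specific suppression to loss of SPO11 if the delay caused by rec8Δ is clearly smaller, or absent, when measured against spo11Δ than when measured against wild type.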